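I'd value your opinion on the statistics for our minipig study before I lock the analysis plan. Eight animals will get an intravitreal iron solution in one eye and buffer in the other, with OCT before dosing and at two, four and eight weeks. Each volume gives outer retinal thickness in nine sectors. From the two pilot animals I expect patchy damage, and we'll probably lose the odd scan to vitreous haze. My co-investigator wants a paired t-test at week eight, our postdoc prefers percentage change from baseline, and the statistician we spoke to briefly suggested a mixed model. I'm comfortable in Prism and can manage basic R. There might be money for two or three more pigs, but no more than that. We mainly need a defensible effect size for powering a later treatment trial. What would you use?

I'd use the mixed model, with the treated minus control difference at week eight, in micrometres, as the primary estimate. It respects the pairing and retains animals with missing scans.

Average the nine sectors per eye, weighting by area and prespecifying how many must be gradable. Then calculate the between-eye difference for each pig at each follow-up. In R, fit lmer(difference ~ week + baseline_difference + (1 | pig)), with week as a factor, and use emmeans for Kenward-Roger confidence intervals. If the spread grows markedly over time, use nlme with separate variances by week.

Keep the paired t-test as a sensitivity analysis; with complete data it should agree closely. Percentage change is useful descriptively, but handles baseline less efficiently. Capture patchiness with a secondary outcome, such as the number of sectors thinned beyond repeatability limits. Record why scans are lost, because haze may hide the worst damage.

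Check the buffer eyes against their own baselines too, since any injury to the opposite eye would shrink the difference. I wouldn't expect that with iron in pigs, but prespecify each eye's change from baseline as the fallback.

Power the later trial on a worthwhile rescue, perhaps 30 to 50% of the thinning. Use the variability among iron-treated eyes if that trial compares separate animals, and check an upper confidence limit for the SD, since small studies estimate it poorly. I'd commit to the extra pigs now, mainly to improve that estimate and cover losses.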